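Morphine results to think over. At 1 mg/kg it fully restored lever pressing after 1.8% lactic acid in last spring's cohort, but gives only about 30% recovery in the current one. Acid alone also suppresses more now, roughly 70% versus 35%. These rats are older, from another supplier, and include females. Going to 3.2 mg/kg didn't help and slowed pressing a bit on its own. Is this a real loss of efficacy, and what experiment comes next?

Probably not. My best bet is that the acid is effectively a stronger stimulus in this cohort, so morphine needs a higher dose, and its own rate suppression then hides the benefit. Recovering 30% of a 70-point deficit is about 21 points, against 35 last spring, so the gap is also smaller than it sounds.

Before using animals, split the data by sex and plot suppression against weight. In Fischer 344 rats, 1.8% acid can suppress females much more than males despite similar baselines. That isn't consistent across labs and may not apply to your strain, so check whether your females account for the extra suppression. Older, heavier rats also get more acid when dosed per kilogram, and morphine is often less potent in females. If the males also differ from last spring's, age, supplier or the solutions become likelier. Make both solutions fresh, checking the acid stock correction, morphine salt calculation and injection timing.

Next, test 0.56, 1.0 and 1.8% acid to find the concentration giving about 35% suppression in each sex. At that concentration, compare vehicle with 0.32, 1.0 and 1.8 mg/kg morphine, given subcutaneously 30 minutes beforehand, and analyze the sexes separately. Counterbalance the order, space acid tests a week apart, confirm each rat is back to its original baseline, and test each dose without acid too.

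If 1 mg/kg fully restores pressing, stimulus intensity explains it. If only the higher dose works, potency has shifted. If neither works, try ketoprofen at 1 mg/kg and morphine in warm-water tail withdrawal. Ketoprofen rescue with weak morphine antinociception would support a real difference in opioid sensitivity.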